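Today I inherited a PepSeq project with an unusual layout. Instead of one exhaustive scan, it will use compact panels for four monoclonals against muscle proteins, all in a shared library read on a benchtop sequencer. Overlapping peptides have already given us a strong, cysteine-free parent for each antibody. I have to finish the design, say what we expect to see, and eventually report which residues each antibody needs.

I could save space by dropping the flanking variants, but then I would have no idea how far scores move with the epitope intact. I expect a lone cysteine to pull enrichment down even at the far end of a peptide, however appealing the idea of a bivalent dimer. Other flanking changes could push it a long way in either direction. Without measuring both effects, I could mistake either for a contact.

First I will trim each parent from both ends to find the boundaries, holding length constant by padding the opposite end with alanine, glycine, serine and threonine. Padding can itself shift scores, so I will look for loss of binding.

Inside each epitope I will order all 19 replacements. Outside it I will repeat a smaller set, always including cysteine, at several positions. I will run triplicates with wild type, buffer-only controls and many nonbinders.

I will convert counts to reads per million, bin peptides by their abundance in buffer, and subtract each peptide's control mean. Then Z = (value − bin mean) / bin standard deviation, with both statistics taken from the bin's 95% highest-density interval.

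For each antibody separately, I will sort flanking variants by introduced residue and compare them with the wild-type range. The median cysteine-to-wild-type Z ratio gives the penalty, and the scatter of the rest gives the context effect. This also tests my expectation, which has a slim evidence base. Disulfides are only a possible cause, and I cannot assume the same behaviour if we add a reducing agent.

Provided the parent enriches strongly, I will call a residue critical when 12 or more of its 19 replacements average below Z = 5. A cysteine drop alone will never count. Finally, I will check that the calls sit within the trimmed boundaries and send any important affinity claim for surface plasmon resonance.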